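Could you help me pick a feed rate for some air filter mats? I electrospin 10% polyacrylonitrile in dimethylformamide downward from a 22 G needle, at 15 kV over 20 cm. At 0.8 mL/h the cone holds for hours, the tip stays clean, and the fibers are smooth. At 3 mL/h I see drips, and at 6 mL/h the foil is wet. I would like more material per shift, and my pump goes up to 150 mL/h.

Stay near 0.8 mL/h and increase only in small steps. Pushing through poor spinning to 100–150 mL/h can work for ethyl cellulose in aqueous ethanol, where slow feeds dry at the tip and rapid ethanol loss may precipitate the airborne polymer. Your solvent is dimethylformamide, which evaporates slowly, so the wet foil does mean you are feeding too fast. In a fume hood, add 0.2 mL/h at a time, examine each deposit for fused fibers, and keep the last setting that stays dry without dripping. Collect for longer to get more material.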